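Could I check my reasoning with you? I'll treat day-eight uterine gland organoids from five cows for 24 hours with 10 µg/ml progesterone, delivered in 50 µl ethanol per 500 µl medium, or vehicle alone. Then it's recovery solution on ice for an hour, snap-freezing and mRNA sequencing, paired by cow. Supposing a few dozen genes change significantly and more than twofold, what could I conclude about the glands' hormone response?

Let's follow a gland cell from the moment of dosing. We add 50 µl ethanol to 500 µl medium, so it meets about 9% ethanol, roughly 1.6 M. That is around ninety times the usual 0.1% vehicle level. Ethanol crosses the gel and cell membranes within minutes, disordering membranes, disturbing ion balance and stressing proteins and mitochondria. Over the following hours we expect stalled translation, stress responses and extensive death. Evaporation from a lidded plate would have to remove most of the ethanol very quickly to spare the cell, and it won't.

Does the matched vehicle save us? It would if ethanol merely nudged expression in otherwise healthy cells. Here, both arms are badly injured, and a dying cell cannot be assumed to run its normal progesterone receptor programme. Subtracting one arm from the other won't recover that response. The progesterone is also about 32 µM, roughly a thousand times luteal blood levels, so effects outside its receptor are plausible too.

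Next our cell spends an hour on ice. Cold largely halts transcription and both arms share it, so this is minor by comparison, although damaged cells may be lost during recovery, leaving us to sequence a selected remnant.

So we could conclude very little about the glands' normal hormone response. We would most likely get deteriorating organoids and poor RNA, and those few dozen genes could reflect differences in injury, survival or progesterone action under severe stress. We should first check whether 50 µl really means neat ethanol. If so, we should redo the dosing with 0.5 µl of a 10 mg/ml stock per 500 µl, prepared as a larger batch of medium, giving 0.1% ethanol. We can then include a dose near 10 to 100 nM, and confirm viability and receptor expression against untreated organoids before sequencing.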